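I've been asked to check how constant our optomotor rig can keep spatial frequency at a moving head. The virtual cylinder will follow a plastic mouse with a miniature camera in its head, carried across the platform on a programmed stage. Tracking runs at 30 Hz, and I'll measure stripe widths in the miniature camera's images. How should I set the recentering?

A display that chases its viewer makes me think of feedback, since a correction can prompt the very movement that calls for the next one. With live mice, rapid cylinder shifts can set off repeated jerks, probably because the expanding stripes seem to loom.

But that requires a viewer that responds. Mine is plastic, and the stage will follow its program whatever the screens show. Nothing leads back from stripes to movement, and extra lag would only enlarge the error I'm measuring.

I'll recenter as quickly as tracking noise permits, using just enough smoothing to steady the cylinder with the stage parked, then run the path and measure the stripes.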